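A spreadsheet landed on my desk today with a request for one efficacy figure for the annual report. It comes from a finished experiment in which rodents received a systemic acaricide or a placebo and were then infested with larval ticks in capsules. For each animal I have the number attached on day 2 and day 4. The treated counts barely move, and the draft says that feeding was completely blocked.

I could subtract day 4 from day 2 and set negatives to zero, but I would be measuring the wrong thing. The microscope overlooks many feeders, corpses stay attached, and latecomers hide departures. These steady counts could conceal successful meals. A footnote would not rescue a claim of 100%, and too little is known about the bias for me to adjust it away.

First I will ask whether anyone saved the dropped ticks by cage. If nobody did, I will write, "Treated hosts showed little or no net detachment. Completed feeding was not measured."

Getting a percentage then means a repeat with about ten hosts per group and 40 larvae each. I will cage them singly over water and collect twice daily from infestation until feeding ends, at least through day 4. I want 100 × (C − T) / C, using mean replete larvae per control (C) and treated (T) host, and then using nymphs about eight weeks later. I will check control yields and unaccounted larvae, and list each treated host's yield beside its plasma level, since one underdosed animal could supply all the survivors.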